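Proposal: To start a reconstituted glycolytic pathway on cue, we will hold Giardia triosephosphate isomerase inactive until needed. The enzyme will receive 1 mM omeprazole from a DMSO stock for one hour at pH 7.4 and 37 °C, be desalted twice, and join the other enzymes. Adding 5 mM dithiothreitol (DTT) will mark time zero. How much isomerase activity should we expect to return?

Review: Carryover of drug to the other enzymes is the obvious concern, but two rounds of desalting should deal with that.

My concern is that the release step comes from a mechanism established under different conditions. When a compound skips its usual activation, it may still attach to its target, but by a bond that the usual treatment cannot break. DTT reverses omeprazole's gastric action because acid turns the drug into a species that forms disulfides. Your drug never meets acid, so you would overestimate recovery, and might blame a sluggish pathway on its other components.

For this enzyme the outcome is known: expect nothing back. Unacidified omeprazole forms cysteine adducts that resist reduction, probably through a carbon-sulfur bond at benzimidazole carbon 2. DTT halts further inactivation but restores neither activity nor free thiols. With a half-life near 15 minutes, your hour will leave roughly 6% activity, and there it will stay.

Please replace this step with a pilot comparing unacidified and acid-activated drug, both at a final pH of 7.4. Measure activity and free thiols before and after 15 minutes with 5 mM DTT, desalting before each thiol count. Acid-activated drug should form disulfides, but build the switch on it only if both measurements recover.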